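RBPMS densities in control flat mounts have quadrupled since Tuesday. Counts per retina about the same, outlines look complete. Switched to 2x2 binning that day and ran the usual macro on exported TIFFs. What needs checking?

Check the pixel size the macro is using. Binning 2x2 doubles the pixel width, so the old calibration gives a quarter of the true area and four times the density. Exported TIFFs can lose their scale, and the macro may have it hard-coded.

Open one from before Tuesday and one from after in Fiji, and compare Image > Properties with the raw metadata. Look for a Set Scale line in the macro or a global scale left on. Reported retinal areas should also have fallen fourfold.

Double the old µm per pixel value and rerun everything since the switch. Rescale any pixel-based settings too, halving diameters and quartering area limits, and check one detection overlay. Having the macro read calibration from the raw files through Bio-Formats will prevent a repeat.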